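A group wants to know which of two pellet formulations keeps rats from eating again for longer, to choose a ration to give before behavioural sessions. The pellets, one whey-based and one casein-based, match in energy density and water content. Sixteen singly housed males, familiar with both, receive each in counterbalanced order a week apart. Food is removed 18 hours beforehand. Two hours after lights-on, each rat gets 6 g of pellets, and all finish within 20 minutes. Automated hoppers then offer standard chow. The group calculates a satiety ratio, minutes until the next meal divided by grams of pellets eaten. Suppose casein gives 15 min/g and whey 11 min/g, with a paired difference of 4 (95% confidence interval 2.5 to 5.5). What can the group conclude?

Every rat ate the same 6 g, so the ratio is just the waiting time divided by a constant. That puts the next meal at about 90 minutes after casein and 66 after whey, a difference of 24 minutes, with an interval of 15 to 33.

Although it is called a satiety ratio, what the hopper registers is when a rat starts taking chow. Anything that keeps the animal away would lengthen that time, so it is worth asking what else could differ between the two days.

A less palatable pellet can inflate such a ratio by shrinking the amount eaten, but here all the rats finished. Energy and water are matched, and familiarity makes wariness of a new food unlikely. Feeling unwell could also delay eating, though readily finishing a familiar pellet gives little reason to suspect it. Slower eating could shift the timing somewhat, but with everyone done within 20 minutes, it could hardly supply the whole difference.

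Sleep is a more plausible contributor, since these rats are tested early in the light phase. However, both pellets are given at the same hour after the same fast, and an 18-hour fast gives them good reason to return to food. If casein prolongs the rest that follows a meal, that still counts as keeping them from eating. Single housing removes competition at the hopper, while counterbalancing and the week's gap make order effects and carryover poor explanations.

The group can therefore conclude that this casein formulation delays the next meal by roughly 24 minutes relative to the whey one, and I would choose it. I am confident of that for males given this ration on this schedule, although it does not establish why they wait or that casein itself is responsible. The one precaution is to keep the same fasting and feeding schedule for the behavioural sessions, since the 90 minutes is an average under those conditions and may not carry over to others.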